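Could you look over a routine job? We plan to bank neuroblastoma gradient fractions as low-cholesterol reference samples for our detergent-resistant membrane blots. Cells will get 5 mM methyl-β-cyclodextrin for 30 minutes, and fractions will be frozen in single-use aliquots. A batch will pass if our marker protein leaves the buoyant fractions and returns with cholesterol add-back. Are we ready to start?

Most people would ask about repeated thawing, but your single-use aliquots cover that. My concern is that you infer what a reagent removed from a downstream response. When related components sustain that response, removing any of them can look alike. Binding assays with peptide-linked antibody fragments have this trouble: a competitor can reduce signal even on nominally receptor-free cells, so displaced signal need not all be receptor binding.

Your marker might similarly respond to other lipids, leaving you with a mislabelled standard. Gentle cyclodextrin treatment can shift proteins while phosphatidylcholine and sphingolipid shares drop and bulk cholesterol appears unaltered. Add-back can succeed even then, perhaps by making up for them.

Labs report differing outcomes, so check your batches, and with more than a cholesterol kit. Save detergent-free membranes from vehicle, treated, add-back and recovery dishes. Measure all three lipid classes per milligram of protein, and calculate each loss as 1 − treated/vehicle. Label a batch selectively cholesterol-depleted only if cholesterol alone falls. Otherwise call it cyclodextrin-treated and attach the lipid values.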